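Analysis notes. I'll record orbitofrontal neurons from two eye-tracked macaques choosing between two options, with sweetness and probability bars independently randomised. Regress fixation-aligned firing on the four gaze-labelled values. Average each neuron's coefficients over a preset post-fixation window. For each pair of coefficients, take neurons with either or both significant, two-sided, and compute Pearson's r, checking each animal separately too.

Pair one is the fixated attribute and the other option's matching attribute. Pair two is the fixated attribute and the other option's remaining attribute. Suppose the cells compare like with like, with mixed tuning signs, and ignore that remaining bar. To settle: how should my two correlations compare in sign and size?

A cell that compares like with like fires according to the fixated value minus the matching value, multiplied by its own gain. Its fixated coefficient is then some value b, its matching coefficient is about minus b, and its coefficient for the remaining bar is zero apart from noise. Mixed tuning signs spread b to both sides of zero. Pair one therefore lies along a descending diagonal, while pair two lies along the horizontal axis.

Selecting significant neurons could conceivably manufacture a correlation. However, keeping cells with either coefficient significant, two-sided, removes a central box from the scatter symmetrically. For pair two, a positive error on the remaining bar is as likely to be kept as a negative one, whatever the fixated coefficient, so no slope appears. For pair one, dropping weak cells near the origin makes an existing correlation somewhat stronger. Selection thus affects its size without creating its sign.

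Correlated estimation errors could also tilt the scatter, since both coefficients come from one regression. That requires correlated predictors. The bars are independently randomised, and although value-guided looking can introduce some dependence after relabelling, it should be modest and would matter mainly if the coefficients were mostly noise. The correlations among the four labelled values will show its extent.

Pair one should therefore be clearly negative, and pair two should be near zero and much smaller in magnitude, in each animal as well as pooled. Pair one will fall short of minus one because of noise and unequal weighting. As a rough illustration, a true coefficient variance equal to the error variance gives about −0.5 before selection, and somewhat stronger afterwards. With 100 selected cells, pair two should fall within roughly ±0.2. The difference is best tested directly, by resampling neurons and repeating the selection, since the two pairs share a coefficient.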